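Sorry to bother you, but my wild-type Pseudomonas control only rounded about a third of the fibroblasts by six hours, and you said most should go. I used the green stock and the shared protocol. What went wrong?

My best bet is that the bacteria delivered less type III toxin than usual, most often because the inoculum was stationary or too light. Subculture from a fresh overnight to an OD600 of about 0.5, infect at an MOI of 10 to 20 based on a counted spare well, and plate the inoculum to confirm the dose.

Next I'd suspect the fibroblasts, since crowded cells round slowly and lower your effective MOI. Use them at 60 to 70% confluence, and wash twice into antibiotic-free medium, as leftover streptomycin can slow the infection.

The stock is the third possibility. If "green" means GFP-labeled, plasmid burden or carried-over selection antibiotic could delay rounding, so check its genotype and wash the bacteria before use. If it means green pigment, that's normal.

One plate should separate these. Compare the green stock with freshly streaked, unlabeled wild type at MOIs of 10 and 50, on sparse and dense cells. Include uninfected wells and a secretion mutant if available, and photograph at two, four, six and eight hours. If only the green stock lags, replace it. If higher dose or sparser cells restore rounding, adopt that condition. If everything lags, thaw younger fibroblasts and spin the bacteria on for five minutes at 300 g to synchronize contact.

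And it's no bother. A third rounding suggests you're close.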